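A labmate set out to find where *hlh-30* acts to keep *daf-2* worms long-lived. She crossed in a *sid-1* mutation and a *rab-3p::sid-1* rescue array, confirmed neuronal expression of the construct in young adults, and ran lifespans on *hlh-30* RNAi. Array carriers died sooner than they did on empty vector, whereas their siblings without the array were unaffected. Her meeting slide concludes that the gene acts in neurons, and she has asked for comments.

Curves like these arise from weeks of silencing wherever the array supplies SID-1. With *rab-3*, that can include the intestine from around the fifth adult day. Her unaffected siblings show only that the array is required. The slide should read "neurons, intestine or both." Since this drift is documented in few strains, she should check hers by imaging on days 1, 5 and 10 against age-matched nontransgenic worms and measuring gut reporter silencing in old carriers. If verified intestinal knockdown using *nhx-2p::rde-1* rescue leaves *daf-2* longevity intact, her neuronal case becomes stronger.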